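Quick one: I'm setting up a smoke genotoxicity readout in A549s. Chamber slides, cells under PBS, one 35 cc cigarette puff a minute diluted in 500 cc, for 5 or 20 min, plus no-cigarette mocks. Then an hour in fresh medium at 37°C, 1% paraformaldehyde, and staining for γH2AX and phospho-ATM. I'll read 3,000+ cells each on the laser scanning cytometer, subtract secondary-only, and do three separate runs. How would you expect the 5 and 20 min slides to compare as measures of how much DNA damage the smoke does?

If I imagine this comparison misleading me despite clean mocks and secondary-only slides, the cause would have to be something smoke itself does to the markers. My first thought is apoptosis, because DNA fragmentation activates ATM and produces intense γH2AX, and neither control would reveal it. To distort the comparison, though, an appreciable fraction of cells would have to reach fragmentation within 65 to 80 minutes of the first puff. That generally takes several hours, and A549s are fairly resistant to apoptosis. The occasional apoptotic cell should also stand out on the cytometer by its condensed chromatin and very bright staining, so I don't think this changes the reading.

Next I wonder whether the longer exposure could saturate the response or poison the signalling enough to hide damage. Reversing the order would take severe acute toxicity, and erasing the difference would require five puffs to be nearly saturating already. With each puff diluted roughly fourteenfold and then having to cross a layer of PBS, I think some flattening is possible but either extreme is unlikely. The hour in medium also suits these markers, since it lets phosphorylation develop without allowing enough repair to erase it. The extra 15 minutes since exposure began should matter little beside four times as many puffs.

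So I'd expect both γH2AX and phospho-ATM to be clearly higher after 20 minutes than after 5, with the 5-minute slides showing a smaller rise over mock and the two markers broadly tracking each other. I'd read that as more smoke-induced DNA damage at the longer exposure. I'd compare the increases over the corresponding mocks, without expecting an exact fourfold ratio, because these intensities are relative measures of the damage response and don't count individual breaks.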